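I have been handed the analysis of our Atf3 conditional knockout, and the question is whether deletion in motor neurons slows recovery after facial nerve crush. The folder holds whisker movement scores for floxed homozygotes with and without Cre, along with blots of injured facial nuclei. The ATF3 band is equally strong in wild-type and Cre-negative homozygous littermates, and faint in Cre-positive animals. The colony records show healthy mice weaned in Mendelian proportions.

Can I trust the Cre-negative group as my baseline? That fails when the insertion itself disables the gene, as reported for Atf4 MGI:4360510, whose cassette breaks the first splice donor and leaves controls already deficient. With an untested line, I would sequence the junctions and compare induced protein against true wild types. Here, though, the blots already contain that comparison. After injury, our Cre-negative homozygotes make a normal amount of ATF3, they are healthy, and Cre removes the protein. No further workup is needed. I will compare recovery between Cre-positive and Cre-negative littermates.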